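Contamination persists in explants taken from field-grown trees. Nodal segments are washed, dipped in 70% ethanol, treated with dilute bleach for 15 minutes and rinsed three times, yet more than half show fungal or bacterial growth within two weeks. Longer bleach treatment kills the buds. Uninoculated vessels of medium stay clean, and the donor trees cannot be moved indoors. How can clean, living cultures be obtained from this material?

Your best bet is to change the material you collect, because field shoots carry microbes under bud scales and inside tissues where bleach cannot reach. Cut dormant branches in late winter, wash them, and force them indoors at 20 to 25°C in clean water, changed every two or three days. The soft shoots that emerge are usually much cleaner. If forcing fails, spray shoots on the tree with fungicide, cover them with breathable bags, and collect the new flush in dry weather.

Wash the segments under running water for 30 minutes, give them 30 seconds in ethanol, then agitate for 10 minutes in fresh 0.5 to 1% sodium hypochlorite with a drop of Tween 20. Rinse, trim the bleached ends, and culture one per tube. If buds still suffer, try sodium dichloroisocyanurate at about 3 g/L for 15 to 20 minutes, which is often gentler.

Watch where growth starts. Fungus appearing on buds or bark in the first week suggests surface survivors, so peel off the outer scales and add a fungicide soak before bleaching. Later growth or ooze from the cut base suggests internal infection. For that, include Plant Preservative Mixture at 1 to 2 mL/L in the medium. Persistent bacteria may justify cefotaxime at 100 to 250 mg/L, filter sterilised and added after autoclaving, although it often only suppresses them.

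For the next attempt, compare forced and field shoots, each with and without the preservative, using about 20 explants per treatment. Count those both clean and growing at four weeks. As soon as a bud gives a shoot of 1 to 2 cm, cut it away from the original segment, which is the main reservoir of infection.

If contamination persists, dissect shoot tips of 0.5 to 1 mm. Before multiplying any line, grow it without antimicrobials and incubate basal slices in nutrient broth for two weeks to reveal hidden bacteria. You only need a few clean founders.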